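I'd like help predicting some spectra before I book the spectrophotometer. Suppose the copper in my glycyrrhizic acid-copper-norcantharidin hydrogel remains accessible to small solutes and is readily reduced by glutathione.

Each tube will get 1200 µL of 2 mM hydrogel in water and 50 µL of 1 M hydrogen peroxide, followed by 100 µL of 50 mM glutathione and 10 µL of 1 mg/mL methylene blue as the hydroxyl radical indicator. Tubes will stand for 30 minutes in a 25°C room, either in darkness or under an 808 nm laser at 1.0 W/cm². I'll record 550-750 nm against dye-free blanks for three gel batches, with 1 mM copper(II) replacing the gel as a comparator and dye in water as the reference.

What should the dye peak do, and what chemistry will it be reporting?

A methylene blue molecule enters at roughly 23 µM, surrounded by 37 mM peroxide and, initially, 3.7 mM glutathione. Glutathione is already making copper(I), which reacts with peroxide, but at first the thiol intercepts most radicals. It could also reduce the dye to its colourless leuco form, mimicking destruction. That would require reducing conditions to last until measurement. With twenty times the peroxide needed to oxidise all the thiol, and abundant copper catalyst, glutathione should be largely spent and any leuco dye reoxidised.

As the minutes pass, the dye faces more oxidative attack, although glycyrrhizic acid still competes for radicals. Peroxide alone bleaches it too slowly to matter much, and copper ions have little affinity for this cationic dye. Under the laser, the dye barely absorbs, but copper(II) complexes do, warming its surroundings and accelerating copper cycling.

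The peak near 664 nm and its shoulder near 610 nm should therefore fall below the water reference, probably further with irradiation. Free copper may bleach as much or more, since it lacks the scavenging matrix. The loss should mainly report Fenton-like oxidation by hydroxyl radicals or related copper oxidants, with any laser enhancement most likely thermal.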